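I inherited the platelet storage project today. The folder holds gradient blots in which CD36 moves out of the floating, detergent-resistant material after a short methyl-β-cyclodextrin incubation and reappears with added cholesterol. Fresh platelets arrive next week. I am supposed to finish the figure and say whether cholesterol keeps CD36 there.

My first impulse is to add a cholesterol assay and stop. But that would leave me ignorant of whatever else came out. Mild cyclodextrin can shift a protein while cutting the phosphatidylcholine and sphingolipid shares and apparently sparing bulk cholesterol. The reappearance doesn't identify the missing lipid either, since loading might simply reorder what remains.

So I need a lipid inventory. I'll split at least three donations into vehicle, treatment, add-back and equally timed recovery tubes. From each I'll collect membranes without detergent, assay protein and cholesterol, and send chloroform and methanol extracts for mass spectrometry of the other two classes. I want 1 − treated/vehicle from amounts per milligram of protein, because percentages move whenever any class does.

If cholesterol is the sole loss, and loading resets both it and CD36, the cholesterol explanation has support. If other lipids go, my legend will say that flotation was sensitive to cyclodextrin and restored by loading. Groups disagree about what this reagent strips out, so I have to see what happens in our platelets.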